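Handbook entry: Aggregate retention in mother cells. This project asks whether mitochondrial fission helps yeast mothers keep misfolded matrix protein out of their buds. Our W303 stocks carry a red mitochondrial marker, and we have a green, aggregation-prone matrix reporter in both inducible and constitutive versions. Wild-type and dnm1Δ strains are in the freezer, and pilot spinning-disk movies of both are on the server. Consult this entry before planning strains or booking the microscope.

Use dnm1Δ fzo1Δ as your test of fission, and run dnm1Δ mgm1Δ beside it. The dnm1Δ single mutant keeps fusing its mitochondria into nets, where aggregates collect. This can hide a retention defect or even make retention look better than normal.

1. **Delete FZO1 or MGM1 in the dnm1Δ stock.** The opposite order fragments mitochondria and loses their DNA. Preferably add the reporter last.
2. **Include all four strains.** Wild type is the baseline, and dnm1Δ only shows what nets do. Tubular dnm1Δ fzo1Δ should cluster aggregates slowly and pass on more. Tubular dnm1Δ mgm1Δ, thought to have an interrupted matrix, should show almost no clustering and the most inheritance.
3. **Film the red marker at ten-second intervals.** The comparison holds only if both double mutants are tubular and lack fission.
4. **Induce for about 90 minutes.** This gives several aggregates, whereas constitutive expression leaves one or two and conceals clustering.
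5. **Track each cell for another 90 minutes or longer.** Log aggregate count, mean distance from their centroid, and net or tubule location, so that clustering can be related to shape.
6. **Score buds receiving any aggregate in 150–300 cells per strain.** Also compare matched starting counts, since more aggregates mean more chances of transfer. Normalizing to mitochondrial volume will not rescue dnm1Δ, because its aggregates are unevenly spread.
7. **Check diffusion with t = x²/(2D).** Here x is spacing and D is the diffusion coefficient relative to the mitochondrion. With 1.6 µm and 0.0001 µm²/s, encounters take about 3.6 hours, too long to explain clustering within one cycle.
8. **Map wild-type fission sites.** Scale positions from aggregate edge (0) to nearest tip or branch (1) and test for uniformity, because the mutants cannot reveal placement.

Report slower clustering with greater inheritance as support for remodeling, for this reporter and background. Both double mutants also lack fusion, and Mgm1 affects cristae too.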